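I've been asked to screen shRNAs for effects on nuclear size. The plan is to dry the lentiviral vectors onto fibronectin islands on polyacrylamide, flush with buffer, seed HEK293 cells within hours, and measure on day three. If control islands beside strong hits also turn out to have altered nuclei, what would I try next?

I notice that position is my only label, and that I'd be running liquid over it. Flow can move anything held weakly. Freshly layered filter coatings can float off in mere water, probably for want of close contact with their support.

My flush might similarly deliver shRNA vector to the controls. I'd underestimate the hits, or imagine a secreted signal. Nobody has tested that route, but rinsing is known to be capable of worsening cross-contamination on this array, while undisturbed vector largely stays put.

So my next dish gets no flush, and no wash after attachment either. I'll add cells directly, leave them on the bench for 30 minutes, and incubate them in the medium they arrived in.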